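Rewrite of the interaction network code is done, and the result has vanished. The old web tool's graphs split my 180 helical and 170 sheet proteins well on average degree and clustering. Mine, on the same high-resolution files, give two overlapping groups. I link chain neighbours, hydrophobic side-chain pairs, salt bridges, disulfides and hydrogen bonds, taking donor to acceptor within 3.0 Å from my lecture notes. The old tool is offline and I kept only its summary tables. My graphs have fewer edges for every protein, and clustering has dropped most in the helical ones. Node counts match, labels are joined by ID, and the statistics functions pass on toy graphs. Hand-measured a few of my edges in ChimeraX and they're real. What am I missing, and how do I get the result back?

Your 3.0 Å hydrogen bond cutoff is the likeliest cause, so rerun at 3.8 Å. Helical backbone N to O distances average about 3.0 Å, slightly longer than in sheets, so you lose more bonds there. You also miss longer i to i+3 contacts, which close triangles with the i to i+4 bonds and lift helical clustering above that of sheets. Measuring existing edges can't reveal missing ones.

I'd check in this order:

1. Take one helical protein and count its i to i+4 bonds against ChimeraX's hbonds output. Nearly every interior helix residue should have one. If many are missing at 3.8 Å, check that you include backbone atoms and aren't excluding close sequence neighbours or applying a strict angle filter.
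2. If those are present but edge counts remain low, try 5.0 Å between hydrophobic side-chain carbons, 6.0 Å for salt bridges and 2.2 Å for disulfides. Avoid adding all heavy-atom contacts, which close triangles in both classes and can blur the split.
3. If clustering matches but degree doesn't, the old tool may have counted several interactions per residue pair, where you count one.

The old tool's paper or an archived help page may list its defaults. Otherwise, match its summary tables on about 20 proteins, freeze the settings and test the rest, so you aren't tuning for the separation you want. Then sweep the hydrogen bond cutoff from 3.0 to 5.0 Å and report the range where the split holds. Expect it from roughly 3.4 Å upwards, with helical proteins higher on both measures.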